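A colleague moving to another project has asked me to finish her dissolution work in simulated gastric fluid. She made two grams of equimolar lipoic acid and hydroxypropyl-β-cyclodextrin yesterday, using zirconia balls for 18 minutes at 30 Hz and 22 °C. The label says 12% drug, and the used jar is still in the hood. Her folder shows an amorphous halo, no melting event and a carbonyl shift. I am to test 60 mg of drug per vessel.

The label implies 500 mg per vessel, but it only tells me what entered the jar. Lipoic acid is fragile and low-melting, and impact heating and shear can occur whatever the thermostat reads. A third or more could be gone without spoiling anything in her folder. I would then mistake missing drug for poor release. Evidence for the size of this loss is thin, and degradation is inferred, so I need this batch's own number.

1. Before anything else, I'll sonicate several portions in equal volumes of methanol and water, filter, and assay by HPLC at 215 nm. An unmilled mixture will show whether the extraction works.
2. I'll take loading as intact drug mass over powder mass. Dividing that by 0.12, with allowance for moisture changes, gives recovery.
3. If recovery is poor, I'll sonicate longer and assay rinses of her jar and balls. Lipoic acid can cling to surfaces, so nobody should wash them yet.
4. I'll set the portion at 60 mg divided by measured loading. Her label stands if the assay agrees with it.
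5. A substantial loss means remaking the material, since heavier portions bring additional cyclodextrin and whatever the drug became. If we are committed to milling, I'll lower the energy and sample over time, looking for a point where crystals have gone but content holds.
6. Otherwise, I'll dissolve 1 g of total solids in 50 mL of water at 40 °C, cyclodextrin first, for each of two drying routes. I'll freeze-dry one solution and spray-dry the other with a 120 °C inlet and a 54 °C outlet. That sounds hot, but exposure lasts seconds and evaporation cools the droplets. Assayed recovery will decide between them.
7. After dissolution, I'll measure the undissolved drug as well and check that it and the dissolved amount sum to the assayed dose.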